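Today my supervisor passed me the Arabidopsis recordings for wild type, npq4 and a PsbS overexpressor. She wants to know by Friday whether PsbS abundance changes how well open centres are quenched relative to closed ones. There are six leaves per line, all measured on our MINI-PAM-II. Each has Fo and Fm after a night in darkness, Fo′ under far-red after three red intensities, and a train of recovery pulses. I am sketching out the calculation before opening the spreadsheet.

Ordinarily I would compare Fo′ straight with Fo, but the onboard far-red may boost the measuring beam, potentially erasing npq4's already weak quenching. I need fluorescent plastic, read at our settings with far-red on and off. Dividing the far-red readings by that on/off quotient removes the boost. Then I can subtract photosystem I throughout and use NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

My safeguard will be plotting Fm/F′ − 1 against Fm/Fm′ − 1 per leaf, keeping reopened points only. Since F′ directly precedes Fm′, the slope gives open over closed NPQ with almost no intervening relaxation.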